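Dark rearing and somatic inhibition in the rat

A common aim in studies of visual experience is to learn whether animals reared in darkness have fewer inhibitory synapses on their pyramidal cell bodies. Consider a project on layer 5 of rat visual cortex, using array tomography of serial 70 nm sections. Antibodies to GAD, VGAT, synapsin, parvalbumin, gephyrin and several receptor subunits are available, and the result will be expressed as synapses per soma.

Define the synapses before looking at gephyrin. Accept a site when GAD, VGAT and synapsin coincide on at least two consecutive sections, with GABA-A receptor α1 adjacent on at least one. Record parvalbumin (PV) and gephyrin afterwards. This is a working rule that has not been compared directly with alternatives, and it misses synapses without detectable α1.

The customary pairing of a bouton with gephyrin loses a fifth to a third of inhibitory synapses on pyramidal somata in mouse somatosensory cortex. Findings vary between laboratories, and rat visual cortex needs a check of its own.

In about three rats per rearing condition, with gephyrin hidden, choose about 100 PV/VGAT contacts each that have α1 facing the soma. Then score gephyrin in every plane. Use nearby dendrites as a staining control and shifted channels to estimate chance overlap.

If nearly all contacts in both conditions are positive, well above chance, gephyrin can serve for PV counts. If many are negative and high-resolution imaging confirms them as synapses, count without requiring it.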